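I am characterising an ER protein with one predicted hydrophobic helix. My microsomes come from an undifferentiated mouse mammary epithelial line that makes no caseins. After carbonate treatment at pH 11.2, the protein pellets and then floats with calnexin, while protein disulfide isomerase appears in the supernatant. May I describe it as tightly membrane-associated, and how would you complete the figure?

Yes, the usual reading applies. Carbonate becomes misleading in organelles filled with casein, such as those from lactating gland, where some luminal protein survives extraction and floats with the membranes. Those samples call for saponin in a buffer that dissociates casein micelles. Your cells make no caseins, so you have no such contents to disperse, and the release of your soluble marker agrees with that.

Carry on with carbonate. For the figure, incubate independent microsome preparations in 100 mM carbonate at your usual pH for 30 minutes on ice, with protease inhibitors. Centrifuge at 110,000 g for one hour, keep the supernatant and float the pellet as before. Load equivalent proportions of input, supernatant and gradient fractions, and include a sample treated with neutral buffer alone. Show your protein together with calnexin and protein disulfide isomerase.

If the pattern holds, report the protein as carbonate-resistant and tightly membrane-associated. That is consistent with a transmembrane helix, although it does not prove that the helix spans the bilayer. A protease protection assay on intact microsomes would help establish its topology.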